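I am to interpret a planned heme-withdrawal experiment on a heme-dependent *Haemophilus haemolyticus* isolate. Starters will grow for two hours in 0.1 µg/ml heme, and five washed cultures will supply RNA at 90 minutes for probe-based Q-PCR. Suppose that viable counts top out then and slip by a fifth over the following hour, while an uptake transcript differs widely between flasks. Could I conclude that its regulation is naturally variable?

I would be assigning a property to the organism after seeing it emerge from just one kind of upbringing. Conditions before an assay linger in the material, even when it looks sound. Intact wheat leaves predict winter survival better in a freezing test after weeks of frost than when newly hardened, possibly because their membranes have changed.

For my cells, the equivalent of that weather is the thin starter medium. If it leaves them close to exhaustion, I would overestimate the gene's variability and report a culture artefact as biology.

It is tempting to say that the RNA predates any trouble. But sensitive *H. influenzae* can give RNA too unsteady for Q-PCR while counts are still at their summit, probably because plating lags behind the loss of heme reserves. I can only suspect the same of its relative, but even this small slip would make me withhold trust from the earlier samples.

I'll ask for parallel starters at 0.1 and 2 µg/ml heme, taking the higher figure from *H. influenzae* as a first guess. We'll count half-hourly to 150 minutes and compare total RNA and target yields between flasks. If richer seeding removes both decline and scatter while induction remains, I'll use those cultures and discard the lean-starter measurements.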